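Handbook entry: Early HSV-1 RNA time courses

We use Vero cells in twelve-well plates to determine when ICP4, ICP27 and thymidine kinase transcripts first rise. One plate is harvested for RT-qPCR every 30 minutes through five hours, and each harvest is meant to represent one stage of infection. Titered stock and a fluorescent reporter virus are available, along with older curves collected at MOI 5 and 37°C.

Temperature matters most in this procedure. Cold binding followed by 37°C leaves expression onset scattered over hours. Even simultaneous nuclear entry leaves much of that scatter, which apparently arises inside the nucleus.

1. Calculate inoculum for an MOI of about 20. The infected fraction, 1 − exp(−MOI), already exceeds 99% at 5, but it does not describe timing. More virus brings median onset closer to first onset, although the interquartile range changes little.
2. Leave cells in their usual serum beforehand, because starvation offers no apparent extra synchrony under these conditions.
3. Bind for one hour at 4°C, rocking every 15 minutes to distribute virus. Rinse once with cold PBS to remove unbound particles.
4. Warm rapidly to 39°C and record time zero. This narrows onset while hardly moving its median. Small chambers take one volume of ice-cold medium, to prevent overheating, followed immediately by four volumes at 42°C. For our larger wells, verify the resulting temperature in a dummy well first.
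5. Maintain 39°C until lysis, removing only the plate being harvested. Cooling makes timing inconsistent, and running several degrees low can delay onset by over an hour.
6. Harvest a 39°C mock at each time, because heat itself changes host transcription.
7. Validate in replicate wells at 37°C and 39°C. Image a few hundred reporter nuclei per well every ten minutes, fit a quadratic to each early trace, and define onset where it meets the baseline. Compare interquartile ranges and first-to-median intervals, remembering that outliers affect the latter more.
8. Confirm with a native viral gene, because support rests mainly on the heat-responsive CMV promoter in Vero cells. Do not assume late genes become more synchronous.

When a project requires normal temperature or a low dose, retain that condition and accept broader timing.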